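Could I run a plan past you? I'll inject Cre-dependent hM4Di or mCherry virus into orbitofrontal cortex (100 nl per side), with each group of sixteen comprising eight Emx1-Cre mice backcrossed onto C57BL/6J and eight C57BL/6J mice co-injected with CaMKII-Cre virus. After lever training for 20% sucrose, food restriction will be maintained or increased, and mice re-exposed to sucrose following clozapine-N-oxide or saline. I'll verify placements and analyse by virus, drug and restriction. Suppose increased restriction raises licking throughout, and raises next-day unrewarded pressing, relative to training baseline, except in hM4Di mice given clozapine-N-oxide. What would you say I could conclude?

Both Emx1-Cre and CaMKII-Cre should put hM4Di mainly into excitatory neurons around the injection site, where clozapine-N-oxide will dampen their output for some hours. So you're inhibiting them while the mice taste sucrose in a hungrier state, and the drug should have largely worn off by the next day. Since that test is unrewarded, pressing depends on the value the mice remember.

I do pause over pooling two kinds of mice, since they could differ in learning, licking or pressing. But to manufacture your result, strain would have to track treatment, and every group has the same eight-and-eight split. They also share a C57BL/6J background, and pressing is expressed against training baseline, which absorbs much of any difference in response rate. Extra variability might blur an effect, but in your scenario you've seen one. I'm happy to pool them.

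Now, licking rises with restriction in every group, so the inhibited mice are still hungrier, can still lick, and still respond more to the sucrose while consuming it. The mCherry mice given clozapine-N-oxide press more the next day, so the drug alone doesn't explain the loss. The hM4Di mice given saline do too, so receptor expression alone doesn't either. And the maintained-restriction groups show whether inhibition lowers later pressing when there is no change in value to learn.

With that pattern supported by the virus-by-drug-by-restriction interaction in your analysis, I'd conclude that normal activity of orbitofrontal excitatory neurons during or shortly after re-exposure is needed for an increase in sucrose's value to guide later action. In other words, you've disrupted incentive learning while sparing the immediate consummatory response to greater hunger.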